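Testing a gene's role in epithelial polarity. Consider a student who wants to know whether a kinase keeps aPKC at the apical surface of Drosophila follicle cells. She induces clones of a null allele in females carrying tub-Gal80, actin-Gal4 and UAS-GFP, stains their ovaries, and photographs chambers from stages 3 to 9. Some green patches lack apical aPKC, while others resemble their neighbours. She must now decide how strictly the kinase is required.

She should first sort the images by stage and score only those before stage 6. In older chambers, GFP can appear despite the presence of Gal80, probably because actin-Gal4 becomes too strong to repress. If a quarter of green cells are non-mutant, the measured effect shrinks by about a quarter, and an absolute requirement looks partial. Patch size is no guide, since a small normal patch could be a recent clone or a leak.

This boundary comes from a single laboratory and has not been quantified. She can test it by counting green cells, stage by stage, in otherwise identical females without FLP.

Older chambers need a label that does not involve Gal4, such as loss of ubiquitin-driven nuclear GFP. However, pipetting can remove both GFP and aPKC from apparently healthy cells, imitating the very result she seeks. She should part ovarioles gently with needles and transfer them only once fixed, using 1000 µl tips. A twin spot, away from the naturally bright polar and stalk cells, supports a true clone. Residual GFP or dim adjacent nurse cells suggests damage, and identically processed ovaries unable to form clones reveal how often it occurs.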